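Formaldehyde sounds ruinous for antibody staining of a loose bacterial capsule, since it attacks the capsule's amino groups. Yet fixed cells can stain more brightly than live ones, probably because the capsule is held in place. A measurement can tolerate chemical damage if enough recognisable material remains.

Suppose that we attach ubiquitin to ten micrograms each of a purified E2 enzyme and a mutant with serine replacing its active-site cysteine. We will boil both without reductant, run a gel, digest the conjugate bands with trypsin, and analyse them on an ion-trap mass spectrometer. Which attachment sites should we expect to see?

Here too, rough handling precedes a test that needs only some survivors. Heat and digestion replace the fixative, and peptides carrying ubiquitin's two-glycine stub replace the antibody's targets. Predicting only the sturdier serine linkage would undersell the experiment.

Expect both, although the evidence rests on one enzyme. When conjugate is plentiful, enough cysteine thioester can survive for identification. Search for an extra 114.0429 Da on both residues, skip iodoacetamide, which can mimic it, and include uncharged controls. Unlike the fixative, though, boiling offers no protection, and heat or long alkaline digestion can strip even serine-linked ubiquitin. Keep this pair as standards, denature scarce samples in SDS at room temperature, and consider a brief acidic digestion when a site fails to appear.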